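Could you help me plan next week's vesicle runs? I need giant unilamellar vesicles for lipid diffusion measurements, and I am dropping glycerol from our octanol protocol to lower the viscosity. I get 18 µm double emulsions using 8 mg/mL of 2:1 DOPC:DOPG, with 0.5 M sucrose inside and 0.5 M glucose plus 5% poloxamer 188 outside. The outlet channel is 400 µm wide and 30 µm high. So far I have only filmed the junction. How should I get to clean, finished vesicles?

Vesicles arise when each droplet's octanol shell gathers into a pocket and detaches, leaving a bilayer. Your films end before this happens. In the absence of glycerol, 5% poloxamer can tear the membrane during that separation. Experience ranges from dependable production to nearly total loss, and the difference between labs is unexplained, so begin with a pilot.

1. Run a little of your current recipe with encapsulated calcein and a membrane dye, and count intact, filled vesicles. Do not score detached oil, which is also left by rupture. If clean vesicles are plentiful, skip to step 7.

2. If vesicles are scarce and dye has flooded the background, lower the poloxamer to 0.1% w/v outside, use 0.02% inside and count again. Settle survival first. Use steps 3–6 if oil caps then persist.

3. Strengthen the lipid mixture to 25 mg/mL and reverse your ratio to 2:1 DOPG:DOPC. Charge and concentration trade off, so expect to need roughly 35 mg/mL at your present one-third DOPG, but only 15 mg/mL at two-thirds.

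4. Confine the droplets. Your ratio of diameter to channel height is 0.6, and separation may stay incomplete at 0.8 or below. A height of 15 µm gives the target of 1.2.

5. Aim for a mean speed of 1 mm/s, calculated as total flow divided by cross-section. For 400 × 15 µm, that means about 22 µL/h. A 30 mm length provides 30 seconds of residence. Widen the channel if you need more output.

6. Remove stubborn caps at 2,000 × g for one minute. Expect about twice the spread in diameter, and avoid harder spins, which fragment vesicles.

7. Confirm single bilayers by calcein release through α-hemolysin pores, alongside an untreated control.

These numbers come from one system with few lipid mixtures, and 0.1% is not a proven optimum. Let your own counts decide which changes to keep.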